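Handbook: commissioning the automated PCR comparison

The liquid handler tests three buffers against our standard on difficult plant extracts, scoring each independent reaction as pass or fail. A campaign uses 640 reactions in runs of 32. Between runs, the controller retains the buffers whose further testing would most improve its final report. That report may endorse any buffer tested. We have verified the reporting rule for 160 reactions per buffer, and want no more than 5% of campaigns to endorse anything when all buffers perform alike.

1. Confirm that the equal-allocation design has adequate power and a false endorsement rate comfortably below 5%. Dropping buffers will probably use up that slack.
2. Simulate the actual controller with identical pass rates and all 640 reactions. Expected-loss dropping can breach the limit even though the budget and reporting rule stay the same. The probable cause, not directly tested, is that a buffer with a lucky start is set aside and later endorsed on that evidence.
3. Lengthen the opening period, in which all four buffers run, by 32 reactions at a time until familywise error is within 5%. This is the main safeguard, because estimates can settle before any are frozen.
4. Check power with a truly better buffer. Save each stage's expected gain and best decision in both scenarios, so that campaigns can be replayed.
5. Only then tune early stopping. Stop when the gain is at most C/Q, the run cost divided by the loss from a wrong report, and take the largest ratio satisfying both targets to save reagents.
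6. Validate with new seeds, since the chosen settings may have passed by chance.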